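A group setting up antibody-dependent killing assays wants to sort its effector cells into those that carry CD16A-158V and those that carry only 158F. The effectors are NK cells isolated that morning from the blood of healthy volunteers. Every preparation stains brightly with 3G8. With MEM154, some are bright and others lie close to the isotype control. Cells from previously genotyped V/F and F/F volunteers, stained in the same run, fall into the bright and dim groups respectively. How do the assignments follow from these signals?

Start with what produces the fluorescence. To a first approximation, a cell's signal is background plus a term proportional to receptor number and to how well the antibody binds that receptor. Dividing the geometric mean fluorescence by the isotype value gives:

R ≈ 1 + k × N × b

Here N is the number of receptors per cell, b is the binding per receptor, and k collects the reagent and instrument factors relative to background.

For 3G8, b is substantial for both variants, although somewhat higher for V, so R roughly tracks N. For MEM154, b is high for V and low for F. A MEM154 ratio near 1 can therefore mean either that b is small or that N is small.

The second possibility matters in engineered lines such as NK-92 transfectants, whose CD16 staining can be one or two orders of magnitude below that of blood NK cells. There, V can stain weakly with MEM154 despite a clear 3G8 peak, probably because N is low, and the variant has to come from sequence.

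These effectors, however, are fresh primary NK cells with bright 3G8 staining. N is large, and the genotyped controls are the same kind of cell as the unknowns. Weak MEM154 thus reflects b, and the usual reading applies:

1. Gate on live, single CD3-negative, CD56-dim cells.
2. Calculate R for each antibody against its own isotype control.
3. Divide the MEM154 ratio by the 3G8 ratio to allow roughly for differences in expression between volunteers.
4. Compare each value with the genotyped controls from that run, rather than with a borrowed cutoff.
5. Assign the bright MEM154 group as V carriers and the dim group as F/F, reserving genotyping for any sample that falls between them.

The V-carrier group includes both V/V and V/F volunteers, which is all the resolution the question requires. The staining in hand is sufficient to sort these effectors.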